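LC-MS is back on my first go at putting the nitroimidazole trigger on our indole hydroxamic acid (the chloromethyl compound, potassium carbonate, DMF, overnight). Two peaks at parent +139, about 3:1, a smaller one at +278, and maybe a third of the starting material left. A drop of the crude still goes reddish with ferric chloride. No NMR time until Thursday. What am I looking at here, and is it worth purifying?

Yes, purify it. Each trigger adds 139, so you have two monoalkylated isomers and some dialkylated material. The major peak is probably your O-alkyl hydroxamate. The minor is most likely alkylated on the hydroxamate nitrogen, with the indole nitrogen less likely under carbonate conditions. If your scaffold has an unprotected basic amine, as panobinostat does, that could account for either peak and needs Boc protection next time.

The crude ferric chloride result tells you little, because leftover starting material gives that colour anyway. It becomes useful on the separated peaks: the O-alkyl product should be negative, while isomers retaining the hydroxamic OH should turn red. Evaporate the samples first and run the parent alongside at similar concentration.

Work it up now, since pushing conversion will increase dialkylation. Dilute with aqueous ammonium chloride, extract with ethyl acetate and wash out the DMF. Separate by reverse phase with a shallow acetonitrile gradient and 0.1% formic acid, keeping both isomers and the starting material dry, dark and frozen.

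On Thursday, use DMSO-d6 and look for both the indole and hydroxamate NH signals, loss of the OH, and a trigger methylene carbon near 65 to 70 ppm by HSQC. Attachment to nitrogen puts it well upfield. For the next run, add the chloride slowly to 1.5 to 2 equivalents of hydroxamic acid. If mixtures persist, Boc-protect the indole and any amine before forming the hydroxamic acid, then pilot deprotonation with sodium hydride (1.0 to 1.1 equivalents) in dry DMF at −5 °C before adding the chloride and letting it reach room temperature. Keep this small and never heat it, as it can run away.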